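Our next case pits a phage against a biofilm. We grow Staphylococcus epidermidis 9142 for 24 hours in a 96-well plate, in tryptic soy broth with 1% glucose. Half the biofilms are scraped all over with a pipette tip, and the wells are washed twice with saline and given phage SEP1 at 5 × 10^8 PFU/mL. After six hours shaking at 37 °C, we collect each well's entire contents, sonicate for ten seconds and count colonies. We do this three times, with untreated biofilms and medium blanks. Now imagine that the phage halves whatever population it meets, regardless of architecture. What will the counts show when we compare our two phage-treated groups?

The final count depends on how many cells are in the well when the phage arrives, so it helps to follow them from the start. Both groups grow similar biofilms, held to the plastic by their matrix. Scraping all over the well breaks that attachment and releases flakes and clumps into the liquid. You then wash twice, which removes precisely the material that is no longer attached. Intact wells keep most of their biofilm, while scraped wells keep only the patches the tip missed and whatever fragments escape aspiration. Collecting the entire contents later cannot recover cells already sent to waste.

That loss need not be extreme to matter. Losing half the cells would equal the whole phage effect, and thorough scraping could easily remove more. As a rough illustration, an intact well with 10^8 cells would finish at 5 × 10^7, while a scraped well retaining a tenth would finish at 5 × 10^6. The phage has halved both, yet they differ tenfold. Regrowth over six hours could narrow the gap if the phage is supplied in broth, but you could not rely on it to equalise the populations.

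Ten seconds of sonication may also leave more clumps from intact biofilms, each giving only one colony. That would shrink the apparent difference, though probably not enough to cancel the removal of most of the biomass.

The scraped, phage-treated wells will therefore most likely give markedly lower counts, falsely suggesting that disruption helps SEP1. Medium blanks and intact untreated biofilms will not reveal the cause. Make sure your untreated wells include scraped, identically washed biofilms, and compare each phage group with its own control, which should show 50% survival in both. Better still, wash first, then scrape and add phage without removing any more liquid.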